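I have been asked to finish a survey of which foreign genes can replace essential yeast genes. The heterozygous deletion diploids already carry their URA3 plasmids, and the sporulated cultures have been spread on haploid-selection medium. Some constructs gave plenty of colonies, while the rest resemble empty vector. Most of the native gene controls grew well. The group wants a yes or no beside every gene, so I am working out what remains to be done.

I cannot write "no" yet. These plates may hide around a third of true replacements, and healthy native controls don't show that weak rescue is detectable. I'll dissect tetrads for every negative or unclear construct, with both controls, on nonselective medium and wait a week. Recurring third survivors or tiny colonies count as rescue if they resist G418, marking the deletion, grow without uracil, and die on 5-FOA. Experience elsewhere is mixed and that fraction is rough, so I'll check how many of my own calls change.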